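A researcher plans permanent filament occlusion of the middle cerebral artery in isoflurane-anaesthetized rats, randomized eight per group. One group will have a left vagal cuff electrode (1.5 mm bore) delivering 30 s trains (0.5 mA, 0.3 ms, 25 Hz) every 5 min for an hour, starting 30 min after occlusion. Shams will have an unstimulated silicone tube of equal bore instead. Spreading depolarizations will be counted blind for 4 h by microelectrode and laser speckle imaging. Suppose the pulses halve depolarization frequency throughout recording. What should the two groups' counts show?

The comparison depends on the silicone tube being a fair stand-in for the cuff, so I would look there first. Exposing the vagus and slipping something around it can provoke a burst of firing or bruise the nerve, which might alter depolarization frequency without any current. However, both groups get the same dissection and a device of the same bore, and 1.5 mm is roomy for a rat cervical vagus, which is roughly half a millimetre across. To hide a halving, the tube would have to suppress depolarizations about as well as repeated electrical trains, and for hours. Brief handling and a loose sleeve are very unlikely to do that, and any modest surgical effect is shared by the stimulated animals.

The other question is whether there will be enough events to count. Isoflurane tends to suppress spreading depolarizations, and a halving would be hard to see if shams had only one or two. Permanent occlusion in rats normally still produces recurrent waves under this anaesthetic, at roughly one to three an hour. Each lasts a minute or more and travels a few millimetres per minute, so the electrode and speckle imaging should resolve them readily. Stimulation might cause brief changes in blood flow, but these are time-locked to the trains and lack the slow propagation and large negative DC shift of a true event.

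You should therefore see about half as many depolarizations in the stimulated group as in the shams. As a rough illustration, if shams average eight over the four hours, stimulated rats should average about four, with some overlap between individual animals. Any waves counted before stimulation begins would be common to both groups and would bring the ratio slightly above one half. The tube is a reasonable control, and the difference can be attributed to the pulses.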